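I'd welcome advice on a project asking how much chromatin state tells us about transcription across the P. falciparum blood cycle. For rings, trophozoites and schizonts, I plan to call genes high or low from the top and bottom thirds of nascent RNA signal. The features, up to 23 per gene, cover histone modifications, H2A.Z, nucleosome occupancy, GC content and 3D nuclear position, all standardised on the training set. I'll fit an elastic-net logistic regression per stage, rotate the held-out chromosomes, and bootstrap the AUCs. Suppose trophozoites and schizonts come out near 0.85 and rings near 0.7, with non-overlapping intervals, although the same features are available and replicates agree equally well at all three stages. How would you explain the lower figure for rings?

It helps to size the gap first. Under a rough Gaussian model, AUCs of 0.85 and 0.70 correspond to class separations of about 1.5 and 0.75 standard deviations. Random noise would have to quadruple the variance in rings to halve the separation. Rings do transcribe less, but that much extra noise should show in your replicate agreement, and it doesn't.

A linear classifier could miss thresholds or interactions, such as H2A.Z mattering only alongside acetylation. To explain your result, though, these would have to be worth about 0.15 AUC in rings while offering little at the other stages. Comparing extreme thirds already captures most monotonic effects, including saturating ones, so I would expect a flexible model to gain a few hundredths at most. Nor are you running out of data, with roughly 3,600 labelled genes for 23 features. Boosted trees on the same folds would be a cheap check.

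Stage contamination could be reproducible and so escape the replicate comparison. A late schizont has roughly 16 to 20 nuclei, so 5% schizonts could supply nearly half the chromatin in a ring sample. However, sorbitol synchronisation and harvesting well after invasion normally remove most of them. I would only pursue this if smears showed mature parasites, or the ring data carried a strong schizont signature.

My reading is that these chromatin features really are less tightly coupled to transcription in rings. Much of the ring genome is relatively quiet, and genes can carry permissive marks hours before they are strongly transcribed, leaving output to depend more on transcription factors and polymerase release. That mechanism remains a hypothesis, which you could probe by asking whether low ring genes wrongly predicted as high switch on in trophozoites. You can report moderate predictability in rings and stronger predictability later.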